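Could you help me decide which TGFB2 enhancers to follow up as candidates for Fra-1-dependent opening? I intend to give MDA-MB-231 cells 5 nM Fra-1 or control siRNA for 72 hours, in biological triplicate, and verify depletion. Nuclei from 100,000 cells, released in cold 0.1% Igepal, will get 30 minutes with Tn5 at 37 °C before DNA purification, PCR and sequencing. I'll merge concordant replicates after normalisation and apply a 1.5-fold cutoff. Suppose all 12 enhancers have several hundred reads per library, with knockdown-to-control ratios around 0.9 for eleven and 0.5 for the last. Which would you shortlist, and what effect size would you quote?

Tn5 inserts adapters into exposed DNA, so read counts track accessibility. Its sequence preferences, along with PCR bias, make some enhancers easier to detect than others, but you are comparing each sequence with itself under identical processing, so these biases largely cancel. Differences in overall tagmentation are unlikely to halve one enhancer across concordant triplicates while sparing eleven, and several hundred reads keeps counting noise to roughly 5%.

Shortlist only the enhancer at 0.5, and quote a twofold reduction in accessibility on Fra-1 knockdown (50% lower, log2 fold change −1). The other eleven show only about a 1.1-fold decrease, well short of your 1.5-fold cutoff.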